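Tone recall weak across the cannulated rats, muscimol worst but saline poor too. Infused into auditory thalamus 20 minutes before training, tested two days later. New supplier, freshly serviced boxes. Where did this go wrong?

My first suspect is shock delivery in the serviced boxes. Muscimol rats doing worst is what you'd expect from inactivating auditory thalamus, so the drug may well have worked, and the fault lies in something both groups shared.

Start with the saline training videos. Weak or missing shock reactions point to a loose grid cable, poor contacts or a changed setting, especially if the failures cluster by box. Measure current at the bars, and check the tone at rat height in both training and test chambers. If the rats jumped but never began freezing to the tone, suspect the speaker or their auditory pathway. If they acquired normally and failed only at recall, check the test speaker and hand-score some sessions, since camera thresholds may have been reset.

The next candidate is damage from the cannulas or infusion, because bilateral injury around the medial geniculate can itself weaken tone conditioning. Look at Nissl sections from the saline rats, and if any are still alive, first return them to the training context. Good context freezing with poor tone freezing largely clears the shock. If there is damage, keep the guides 1 to 1.5 mm above the target and infuse about 0.2 to 0.3 µl per side at 0.1 µl per minute through fine injectors. A few days of mock infusions will also reduce stress just before training.

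The supplier comes third, as stocks can differ in hearing, shock sensitivity and tendency to freeze. Give new arrivals at least a week to settle, followed by several days of handling.

Before more surgery, run four to six unoperated rats in the verified boxes, using three to five pairings of a 30-second, 5 kHz, 75 to 80 dB tone with a 1-second, 0.7 mA shock. If they learn, confirm with a few cannulated saline rats before repeating the muscimol comparison. If they don't, compare them directly with rats from your old supplier.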